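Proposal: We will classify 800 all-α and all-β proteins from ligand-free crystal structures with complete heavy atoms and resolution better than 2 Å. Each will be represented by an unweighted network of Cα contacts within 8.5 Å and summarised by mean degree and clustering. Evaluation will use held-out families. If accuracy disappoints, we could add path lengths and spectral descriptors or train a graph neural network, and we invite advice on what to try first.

Review: Both fallbacks elaborate the analysis while keeping the same graph. When an early rule lumps informative relationships together with commonplace ones, simple summaries can fail through no fault of their own, and later sophistication is spent recovering what the rule obscured.

An 8.5 Å contact rule is such a case. Expect heavy overlap, probably because it completes triangles in either fold, while a tighter rule favours those in helices. Even if a neural network succeeded, you would have spent months and come away believing that two averages could not do the job.

They can, once the cutoff is right. The first contingency should be a Cα sweep from 5.0 to 8.5 Å, densest between 5 and 6 Å, with chain neighbours included. Expect separation around 5.5 Å and its collapse at 5.0 Å. Choose on training data, and keep your held-out families for the final scores.

The second should be a chemically defined network, which separates the classes over a broader range. Link only consecutive residues, hydrogen bonds (3.8 Å), hydrophobic side-chain carbons (5.0 Å), salt bridges (6.0 Å) and disulfides (2.2 Å). Adjust the hydrogen-bond limit first, since 3.2 Å is too strict, whereas the hydrophobic limit matters little.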